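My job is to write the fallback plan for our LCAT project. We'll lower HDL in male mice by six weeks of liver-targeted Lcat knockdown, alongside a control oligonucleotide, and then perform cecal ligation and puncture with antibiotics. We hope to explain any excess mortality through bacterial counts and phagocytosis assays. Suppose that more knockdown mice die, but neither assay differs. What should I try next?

The targeting is local, yet its purpose is to shrink a transport system that serves the whole animal. Tissues at the receiving end can use up their stocks unnoticed and then have nothing to draw on under stress. More immune assays could miss that, and tempt me to blame whichever cytokine happens to move.

Who needs HDL during sepsis? The adrenals do. In liver-directed SR-BI overexpressers they can be practically devoid of lipid and deliver too little corticosterone, despite minimal local transgene expression. Diversion to the liver is the probable explanation. Low HDL from another cause needn't act likewise, so I must examine the glands themselves.

I'll propose Oil Red O staining at baseline and 24 hours, five mice per group, and septic corticosterone in eight per group. The survival repeat will divide both knockdown and control mice between vehicle and five days of methylprednisolone plus fludrocortisone, about 17 per arm. Since steroids can harm controls, each group gets compared with its own vehicle arm. Rescue together with depleted lipid and low hormone would implicate the adrenals, while no improvement would send me elsewhere.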